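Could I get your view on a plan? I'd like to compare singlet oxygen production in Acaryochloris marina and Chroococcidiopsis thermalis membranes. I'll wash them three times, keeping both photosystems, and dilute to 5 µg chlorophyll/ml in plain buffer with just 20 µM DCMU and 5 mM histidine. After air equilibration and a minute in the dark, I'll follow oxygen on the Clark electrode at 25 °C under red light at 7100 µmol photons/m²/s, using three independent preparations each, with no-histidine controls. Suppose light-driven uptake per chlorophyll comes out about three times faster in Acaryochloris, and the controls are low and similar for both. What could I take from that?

Let's follow a membrane fragment through the run. Washing removes most soluble donors and acceptors, and DCMU then blocks electron transfer beyond QA. Little happens during the dark minute. Once the light comes on, each photosystem receives very roughly thousands of excitations per second. Photosystem II repeatedly separates and recombines charge, sometimes forming a chlorophyll triplet that passes energy to oxygen. Histidine traps some of the resulting singlet oxygen, and we see uptake.

Could Photosystem I be making superoxide instead? It would need a continuing electron supply, but we have blocked Photosystem II and added no ascorbate or mediator. Histidine is a poor donor to the oxidized Photosystem I centre, so that centre mostly sits oxidized or recombines. To explain our result, this route would have to supply about two thirds of the Acaryochloris uptake, yet the no-histidine controls are low and similar. We can dismiss it as the main cause.

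Does our fragment stay intact under that light? Damage will accumulate over minutes, and damaged pigments can also sensitize oxygen, so we should use the early linear slopes. To create the whole difference, deterioration would have to be both rapid and strongly species-specific, and would probably bend the traces.

The two membranes also absorb red light differently and contain different amounts of Photosystem II per chlorophyll. Such intense light should largely saturate reaction-centre photochemistry, reducing the importance of absorption. Photosystem content could contribute appreciably, but that affects our explanation of the difference, while the comparison per chlorophyll still holds.

After subtracting the controls, we can conclude that Acaryochloris membranes produce roughly three times as much histidine-trappable singlet oxygen per chlorophyll under these conditions. Photosystem II recombination is the likely source. We would need Photosystem II counts to claim a threefold difference per centre, and the ratio need not carry over to living cells.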